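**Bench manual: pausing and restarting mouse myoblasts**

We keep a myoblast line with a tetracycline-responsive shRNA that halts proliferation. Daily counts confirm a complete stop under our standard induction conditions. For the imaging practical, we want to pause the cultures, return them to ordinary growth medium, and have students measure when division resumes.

1. **Titrate doxycycline to the lowest dose that stops growth completely in every repeat.** Use threefold dilutions and tetracycline-free serum, with standard induction as the benchmark. Surplus drug may outlast rinsing and delay the restart.
2. **Extend the series until arrest fails.** Only this locates the minimum. Bloodstream T. brucei titrations start around 300 pg/ml, but myoblasts need their own value.
3. **Pulse at that minimum, wash, and confirm that target mRNA returns.** Sparingly dosed doxycycline can allow recovery despite its potency. Tetracycline may be less reproducible, although that rests on limited trypanosome evidence.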